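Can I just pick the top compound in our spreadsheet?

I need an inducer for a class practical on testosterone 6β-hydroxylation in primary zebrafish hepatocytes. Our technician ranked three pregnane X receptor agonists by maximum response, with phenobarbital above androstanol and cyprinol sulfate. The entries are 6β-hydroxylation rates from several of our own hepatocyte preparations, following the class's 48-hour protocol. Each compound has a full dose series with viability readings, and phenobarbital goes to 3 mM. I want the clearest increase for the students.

**Best answer**

Take the compound with the highest measured maximum, which on your sheet is phenobarbital.

You would have reason to hesitate if the order came from a receptor reporter assay. Those give a fair idea of dose but can overrate steroids and bile salts as enzyme inducers, possibly because hepatocytes remove them faster. Your numbers are already enzyme rates from the cells and protocol the students will use, so whatever the hepatocytes do to each compound is included. Your series also reaches the millimolar range that phenobarbital needs.

Just finish the selection in the ordinary way. Drop any doses that reduced viability, fit a four-parameter Hill curve to each preparation, and check that the lead is consistent. Then choose the lowest well-tolerated concentration giving close to the top response, probably 2–3 mM. Have the students compare treated and vehicle wells after 48 hours, dividing the treated rate per milligram of protein by the vehicle rate.

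There is no need to adjust the ranking or run a depletion experiment first.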